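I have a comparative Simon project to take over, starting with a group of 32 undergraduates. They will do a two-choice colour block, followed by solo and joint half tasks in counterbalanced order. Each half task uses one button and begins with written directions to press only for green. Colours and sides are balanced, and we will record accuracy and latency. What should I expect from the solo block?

This design moves subjects from always answering to answering only sometimes. Where the new rule never gets across, they can keep responding on every trial, leaving the design to dictate their score. In monkeys trained only to choose, that gives 50% at both compatibility levels and a meaningless zero. The evidence varies by lab, so withholding is something to check in those animals.

But that failure needs a subject who doesn't know when to refrain. Mine will read the rule, and instructed adults ordinarily follow it easily. I expect presses on nearly all green trials, few on the others, and accuracy near ceiling. Latency will be the more sensitive measure, and although solo compatibility effects are usually small or absent, one may carry over from the preceding two-choice block. I will run the standard blocks and analysis without adding withholding training.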